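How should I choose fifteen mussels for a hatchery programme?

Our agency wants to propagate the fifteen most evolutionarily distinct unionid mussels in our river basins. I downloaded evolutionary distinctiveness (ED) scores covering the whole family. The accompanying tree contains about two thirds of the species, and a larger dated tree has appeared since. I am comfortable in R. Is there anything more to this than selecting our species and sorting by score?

Best answer: Yes. A third of those species were not on the tree, so their scores must have been imputed, and the way that was done could decide your list. Assigning a genus or family mean tends to overshoot by roughly 40%. Sharing relatives' existing ED tends to undershoot by a third to a half. A hybrid can be right on average yet still miss for your absent species. Meanwhile, scores taken from an incomplete tree can hold up well, so discounting everything won't help.

1. Mark each score as tree-derived or imputed, and look up the imputation method. Count the imputed species above or near fifteenth place, and look far below it too.

2. Take the best-sampled dated tree of the whole family. Fix its molecular topology, constrain each missing mussel to its genus, or failing that its family, and sample many complete trees. PASTIS with MrBayes and a pure-birth prior will do this. This step matters most, because every score now follows from a position on a tree.

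3. Run `picante::evol.distinct(tree, type = "fair.proportion")` on each tree. It divides each branch's length by its number of descendant species and sums from root to tip.

4. Rank by median ED, then select your basins. Pruning earlier would remove relatives that share those branches. Record how often each mussel reaches the top fifteen.

5. Plot old scores (y) against new (x), coloured by method, and find each group's median log(old/new), overall and by clade. Tree-derived points should lie near the 1:1 line. If they don't, examine dating and sampling. Labs disagree about these biases, so this is your test of whether they apply to mussels.

If you cannot rebuild, rank the tree-derived scores and judge the rest on independent evidence. A split from the closest living relative older than the cutoff ED supports inclusion. Report species with no evidence either way as unresolved.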